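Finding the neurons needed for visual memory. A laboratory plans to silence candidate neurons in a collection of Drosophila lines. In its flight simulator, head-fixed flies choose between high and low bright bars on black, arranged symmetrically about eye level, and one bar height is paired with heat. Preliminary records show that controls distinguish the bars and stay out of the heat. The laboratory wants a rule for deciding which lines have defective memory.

These records arise from different abilities. Discrimination requires seeing a difference, and training avoidance requires only escaping heat. Preference after the heat ends requires memory, which appears sensitive to retinal position. On black, patterns centered at or below eye level can support the first two while yielding almost no memory. Controls would then resemble defective lines, and the screen would reveal nothing.

Set the geometry first. Raise the bars until their average elevation is +10° (a color task would start at +20°). On a cylinder of radius R, place each edge R × tan(elevation) above the eye. Level every head under a scaled eyepiece, with the clamp oriented as in the rig, because 10° of upward pitch would cancel the adjustment in front.

These starting angles come from one strain and apparatus. Pilot separate controls from −20° to +30° in 10° steps, scoring heat-off preference as (safe time − punished time)/total time. Compare elevations by Kruskal-Wallis test and confirm the best in fresh flies. Then flag lines that reproducibly score below matched controls while retaining discrimination and heat avoidance.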